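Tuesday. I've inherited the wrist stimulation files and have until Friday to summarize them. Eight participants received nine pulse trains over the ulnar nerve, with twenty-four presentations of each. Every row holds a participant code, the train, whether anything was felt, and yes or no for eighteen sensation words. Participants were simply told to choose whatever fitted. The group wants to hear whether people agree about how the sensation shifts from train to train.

My first thought is to correlate word proportions. But what if someone goes from "flicking" to "whirring" just where someone else goes from "beating" to "electric"? I'd score that as disagreement. Centering each word seems tempting, yet it can't move a change from one column into another. I need a quantity that survives swapping the word labels, and distance between trains does.

I'll discard unfelt trials and build a nine-by-eighteen table of proportions per participant. From each I'll take the 36 Euclidean distances between different rows. Reducing to principal components first would barely alter them. The essential thing is to compute distances inside each person before comparing anybody. Then I'll average Pearson's r between distance lists over all participant pairs, keeping the word correlation to describe vocabulary overlap.

Those pairs share people, so my confidence interval must come from a jackknife that leaves out one participant at a time. I should also plot the matrices. If the trains form two obvious blocks, I'll recalculate inside each before claiming any agreement about finer differences.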